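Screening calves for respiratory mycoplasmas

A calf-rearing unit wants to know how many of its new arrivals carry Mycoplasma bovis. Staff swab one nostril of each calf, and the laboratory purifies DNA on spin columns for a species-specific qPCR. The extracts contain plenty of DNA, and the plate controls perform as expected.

Test every extract both neat and diluted 1:10, accepting specific amplification in either. Columns can leave enough inhibition to silence positive samples, and in sheep nasal extracts dilution can uncover several times more positives. Suspect inhibition when dilution delays Cq by clearly less than 3.3 cycles or makes a signal appear. Prefer nasopharyngeal swabs, which in sheep give more target, less background DNA and less inhibition; even diluted nasal extracts can miss most carriers. Cattle may differ, so use neat DNA if the delay stays near 3.3 and dilution rescues nothing.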